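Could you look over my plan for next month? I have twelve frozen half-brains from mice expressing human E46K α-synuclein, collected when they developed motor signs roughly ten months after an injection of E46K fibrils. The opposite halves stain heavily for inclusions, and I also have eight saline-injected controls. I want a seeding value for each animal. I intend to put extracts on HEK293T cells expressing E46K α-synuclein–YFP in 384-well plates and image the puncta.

Use full-length α-synuclein–YFP carrying both E46K and A53T. The E46K-only reporter can miss these seeds entirely, possibly because slow aggregates cannot keep up with daily cell division. E46K would let the reporter adopt the seed's fold, while A53T speeds aggregation.

The evidence is limited, so first run both reporters on a few stained-positive brains and saline controls. After four days, divide total aggregate fluorescence by cell count, and compare each reporter with its own control background. Keep whichever separates the groups best, which I expect to be the double mutant.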